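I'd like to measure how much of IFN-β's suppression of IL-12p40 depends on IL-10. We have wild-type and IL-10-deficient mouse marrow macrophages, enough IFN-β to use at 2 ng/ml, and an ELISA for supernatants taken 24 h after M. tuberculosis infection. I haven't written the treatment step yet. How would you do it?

You are dissecting an effect without having fixed when its trigger arrives. Regulators can push a response either way depending on how far they precede the challenge, perhaps because early arrival primes cells. Default to overnight IFN-β, and you could be left with no suppression to dissect.

Given 8–12 h before these bacteria, IFN-β increases IL-12p40 and TNF-α even though IL-10 rises. Given alongside them, it decreases both. So add it at infection, to both genotypes together. Divide treated values by untreated infected values within each genotype, because losing IL-10 lifts the baseline. Expect a fall of roughly 70% in wild-type cells and about a quarter without IL-10. If you later try pretreatment or interferon receptor deletion, give each its own prediction and controls, and repeat the IL-10 comparison for every new schedule.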